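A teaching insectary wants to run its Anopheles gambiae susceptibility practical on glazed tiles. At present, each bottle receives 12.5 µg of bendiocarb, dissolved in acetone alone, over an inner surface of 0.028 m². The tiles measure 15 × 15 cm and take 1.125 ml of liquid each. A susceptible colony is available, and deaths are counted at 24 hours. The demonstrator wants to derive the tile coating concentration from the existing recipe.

Mortality in either format arises from insects standing on a dried deposit. Once the solvent evaporates, what remains is a mass of insecticide spread over an area:

Surface dose (mg/m²) = concentration (mg/ml) × volume (ml) ÷ area (m²).

Equal surface doses should kill similar proportions, provided that both deposits deliver insecticide about equally well. That condition fails for compounds needing the adjuvant MERO, such as clothianidin and flupyradifurone. They can be roughly 10 to 200 times weaker on tiles, and require a fixed adjuvant level followed by a wide recalibration. Here the bendiocarb is dissolved in acetone alone, and such deposits perform similarly in the two formats. The ordinary conversion by area therefore applies.

1. Find the bottle's surface dose. Dividing 0.0125 mg by 0.028 m² gives 0.446 mg/m².
2. Find the tile's area. Multiplying 0.15 m by 0.15 m gives 0.0225 m².
3. Find the mass needed per tile. Multiplying 0.446 mg/m² by 0.0225 m² gives about 0.0100 mg.
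4. Divide that mass by the coating volume of 1.125 ml. The concentration is about 0.0089 mg/ml, or 8.9 µg/ml.
5. Check the arithmetic. Volume divided by area is 50 ml/m², and 50 times 0.0089 returns about 0.45 mg/m².
6. Make 0.89 ml of a 1 mg/ml stock up to 100 ml with acetone. Spread 1.125 ml evenly on each tile, and coat control tiles with acetone only.
7. Keep drying and exposure times fixed, expose the susceptible colony to tiles and standard bottles side by side, and score at 24 hours. If susceptible mosquitoes survive on treated surfaces, examine the assay first.

The demonstrator can go ahead with 8.9 µg/ml. Tile discriminating doses have not been validated, so any formal resistance report should still rest on standard assays.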